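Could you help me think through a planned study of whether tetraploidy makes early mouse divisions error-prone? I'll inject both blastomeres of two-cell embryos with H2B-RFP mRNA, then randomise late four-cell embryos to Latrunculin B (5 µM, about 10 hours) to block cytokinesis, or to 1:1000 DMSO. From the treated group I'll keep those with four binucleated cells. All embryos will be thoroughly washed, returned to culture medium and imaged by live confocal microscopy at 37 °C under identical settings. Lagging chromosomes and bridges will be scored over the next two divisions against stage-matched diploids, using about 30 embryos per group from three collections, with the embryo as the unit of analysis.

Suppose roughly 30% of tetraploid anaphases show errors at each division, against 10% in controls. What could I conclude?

Since every tetraploid has also seen Latrunculin B, I first ask whether the drug could cause the errors. It binds actin monomers reversibly, and actin recovers within roughly minutes to an hour of thorough washing. Cycles here last about 12 hours, so the first scored mitosis should generally come hours after washout, and the second about half a day later. A residual effect would have to add twenty percentage points at both divisions without fading, in cells whose actin works well enough to cleave. That is unlikely. A pulse confined to interphase, leaving embryos diploid, would provide a direct check.

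Could having two nuclei be responsible? That might complicate the first spindle, but these blastomeres lack centrioles and generally gather both chromosome sets onto one bipolar spindle, producing mononucleated daughters. An undiminished excess at the second division points to ploidy.

Then I consider simple opportunity, with 80 chromosomes instead of 40. If 10% of diploid anaphases go wrong, an unchanged, independent risk per chromosome predicts 1 minus 0.9 squared, or 19%, in tetraploids. Reaching 30% implies roughly 1.7 times the risk per chromosome. Chromosome number could thus explain about half the excess, but that is still a consequence of tetraploidy. It matters only if I claim that each chromosome is handled less accurately, for which 19% is the benchmark.

I would conclude that tetraploidy produced by cytokinesis failure makes these early divisions about three times as likely to show laggards or bridges, and that the effect persists beyond the binucleate division. The result would not identify the mechanism or show that every error produces aneuploid daughters.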